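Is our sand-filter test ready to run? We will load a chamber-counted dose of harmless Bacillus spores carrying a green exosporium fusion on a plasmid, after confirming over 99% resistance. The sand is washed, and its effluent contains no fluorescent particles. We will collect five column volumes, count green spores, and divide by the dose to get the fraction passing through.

**Best answer:** Most people would ask about glowing mineral grains, but your effluent has none.

I would look instead at accepting a prerequisite as proof of performance. That exaggerates success, because later requirements can fail without disturbing the prerequisite. At synapses, for example, two proteins needed for transmitter release can still register as associated after release has been abolished.

Here resistance is the prerequisite and visibility is the performance. Your dose includes every spore, while your output includes only green ones. Dark spores that pass through will be scored as trapped, making the filter look too good.

So it isn't ready. Plasmid fusions can leave a substantial share of spores unlabeled even when over 99% keep the marker. Switch to one copy integrated at a neutral locus, which should label over 90%, and confirm that you can detect its weaker signal. Score a few hundred input spores, chosen in brightfield, against an untagged control. Multiply the dose by that fluorescent fraction before calculating passage.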